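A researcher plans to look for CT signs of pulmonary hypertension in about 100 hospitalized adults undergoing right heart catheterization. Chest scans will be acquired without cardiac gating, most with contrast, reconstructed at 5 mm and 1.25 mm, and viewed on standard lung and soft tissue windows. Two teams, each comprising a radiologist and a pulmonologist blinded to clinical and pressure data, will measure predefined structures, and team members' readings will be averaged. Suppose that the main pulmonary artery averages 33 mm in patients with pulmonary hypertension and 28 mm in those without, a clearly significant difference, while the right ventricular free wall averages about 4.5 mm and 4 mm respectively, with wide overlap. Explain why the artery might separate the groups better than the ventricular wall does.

The artery should discriminate better because it is large, clearly outlined and dilates under sustained pressure, giving an easily measured 5 mm difference. The ventricular wall is thin, trabeculated and blurred by motion on ungated scans, and its 0.5 mm difference is about one pixel or less.

Could readers' choices of slice or boundary have created the arterial difference? Such variation is roughly 1–2 mm, averaging reduces it, and blinding keeps it from systematically favouring either group. It adds scatter, which can obscure half a millimetre but would not produce a 5 mm gap across 100 patients.

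The artery's advantage therefore holds, because its change is much larger relative to measurement error.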